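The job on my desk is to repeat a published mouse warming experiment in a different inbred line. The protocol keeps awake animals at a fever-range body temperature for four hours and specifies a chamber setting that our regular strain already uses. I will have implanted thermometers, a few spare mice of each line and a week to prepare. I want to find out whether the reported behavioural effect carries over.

I should first monitor two or three newcomers beside our regular strain, several degrees below the published setting, with a removal limit agreed with our veterinarian. Copying the dial does not ensure the same body temperature. C58/J males reach 39.5 °C in a 33.5 °C chamber, whereas C57BL/6J males need 38.5 °C, where C58/J may exceed 40 °C despite resting cooler. I will add heat only if my mice plateau below target. If they run hotter, I will try their own lower setting and verify it across all four hours before replicating anything.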